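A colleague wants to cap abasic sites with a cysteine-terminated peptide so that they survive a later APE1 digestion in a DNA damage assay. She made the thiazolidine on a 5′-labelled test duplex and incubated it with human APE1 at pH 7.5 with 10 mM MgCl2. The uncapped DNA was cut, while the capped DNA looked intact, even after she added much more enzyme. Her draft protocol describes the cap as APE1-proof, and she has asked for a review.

Repeat the digestion at 0.1 mM MgCl2 and pH 6.8 before making that claim. High magnesium can keep even micromolar APE1 from appreciably cutting a peptide-thiazolidine that about 20 nM cuts under these nucleotide incision conditions. Her extra enzyme therefore says little about other buffers.

She should use 30 mM HEPES-NaOH with 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, allowing for any EDTA carried in. With freshly annealed duplex at 30°C, she should titrate 0.1 to about 600 nM enzyme in both buffers and sample over 40 minutes, continuing longer once the rate plateaus.

The measurement is loss of the capped band relative to enzyme-free and 10 mM EDTA controls, since uncapped DNA gives the same 5′-labelled product. A repeat with a 3′ label will confirm direct incision if the downstream fragment retains the peptide and runs behind the uncapped product.

Her cap may still serve in high magnesium, but the protocol must name that buffer. Evidence across peptides and sequences is thin, so she needs to test her own.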